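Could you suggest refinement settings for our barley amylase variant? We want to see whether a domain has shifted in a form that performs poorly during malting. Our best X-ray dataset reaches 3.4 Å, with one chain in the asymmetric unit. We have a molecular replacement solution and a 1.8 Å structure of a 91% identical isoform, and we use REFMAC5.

Data worse than 3 Å cannot fix atomic positions unaided, so the information you add matters. Riding hydrogens look like free help, yet in REFMAC5 they usually cost about half a percentage point of R free. Use MAKE HYDROGEN NO, and leave X-ray weighting automatic. Restrain to your isoform through ProSMART for 40 cycles, with external weight scale 10, GMWT 0.02 and DMAX 4.2. Then remove those restraints and run 20 jelly-body cycles at sigma 0.01. Separating the stages lets the model settle into your own data.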